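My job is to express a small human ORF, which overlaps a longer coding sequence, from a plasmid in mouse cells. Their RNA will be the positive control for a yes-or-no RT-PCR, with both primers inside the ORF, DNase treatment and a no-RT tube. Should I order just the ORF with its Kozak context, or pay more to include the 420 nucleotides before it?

Plasmid carryover is the obvious worry, but the DNase and the no-RT tube cover that.

What makes me pause is lifting a start site out of its surroundings, since recognition can require more than the local motif. An internal ORF with only its Kozak context can be scanned past and give no detectable protein, while native upstream sequence, AUGs and all, can rescue it. That unexplained benefit is clearest with plasmids, which is what I'm using.

So my ribosomes may well skip this start. To mislead me, though, that would have to affect what I measure, and I'm measuring only whether the RNA is present. A construct that fails in this way still makes abundant transcript. Both primer sites are in the short insert, so it gives the same amplicon whether or not any protein appears.

I'll order the ORF with its Kozak context, transfect it, and prepare the control RNA as planned.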